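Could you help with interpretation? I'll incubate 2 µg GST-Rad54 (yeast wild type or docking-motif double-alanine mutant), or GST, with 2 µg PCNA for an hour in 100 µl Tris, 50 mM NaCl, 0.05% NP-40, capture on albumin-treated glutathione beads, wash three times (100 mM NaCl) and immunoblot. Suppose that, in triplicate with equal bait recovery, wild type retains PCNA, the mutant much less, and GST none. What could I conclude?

A GST pulldown measures how much partner binds an immobilized bait and stays there through washing, so the signal reflects both affinity and dissociation rate. Your proteins are each at roughly 0.2 µM, counting PCNA as a trimer. Low salt favours electrostatic contacts, and gentle washes can preserve a weakened complex, which could make a defective mutant look like wild type.

That would matter if the two had retained similar amounts of PCNA. Your mutant retains much less, so these conditions already resolve the difference. If anything, permissive binding would understate the defect, and you do not need harsher washes to interpret it. The blank GST lane argues against binding to the tag or beads, equal bait recovery excludes a shortage of mutant protein, and the triplicates show that the difference is reproducible.

You can conclude that yeast Rad54 binds PCNA in vitro, directly if both proteins are purified, and that the two substituted residues are important for efficient binding. That is consistent with the motif serving as a docking site, although a loss of binding alone does not separate direct contact from a role in maintaining the local fold. Any residual signal suggests that the interaction is weakened but not abolished. Report PCNA normalized to recovered bait, as a percentage of wild type, and describe the mutant as strongly impaired in PCNA binding under these conditions.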